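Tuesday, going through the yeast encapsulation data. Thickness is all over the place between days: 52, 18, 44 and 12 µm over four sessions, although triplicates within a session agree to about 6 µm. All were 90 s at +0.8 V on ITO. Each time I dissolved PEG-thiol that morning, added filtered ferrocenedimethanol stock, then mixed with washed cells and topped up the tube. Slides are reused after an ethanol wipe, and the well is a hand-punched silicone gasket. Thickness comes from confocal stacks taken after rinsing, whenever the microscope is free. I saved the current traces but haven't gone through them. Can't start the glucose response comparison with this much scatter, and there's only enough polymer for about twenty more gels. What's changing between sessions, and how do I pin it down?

My best bet is the daily mix: thiols oxidizing while it waits, or topping up shifting concentration and pH. Before spending polymer, I'll integrate the saved traces.

- If charge is steady, I'll suspect the polymer solution. I'll fix volumes and cell density, check final pH, and deposit within ten minutes of dissolving.
- If charge tracks thickness, I'll suspect the filtered mediator, reference drift or worn ITO. A mediator CV on fresh versus reused slides should separate them.
- If thickness tracks imaging delay, it's swelling or drying, so I'll image submerged after a fixed soak.

Yeast might also reduce the oxidized mediator, passing charge without crosslinking. If final mediator is around 2 mM or lower, I'll try 5 mM, using a cell-free gel at the old concentration as a check.

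Tight triplicates make the gasket unlikely. I'll run duplicates on three days with everything standardized, leaving at least twelve gels. If scatter persists, I'll compare glucose conditions within each session.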